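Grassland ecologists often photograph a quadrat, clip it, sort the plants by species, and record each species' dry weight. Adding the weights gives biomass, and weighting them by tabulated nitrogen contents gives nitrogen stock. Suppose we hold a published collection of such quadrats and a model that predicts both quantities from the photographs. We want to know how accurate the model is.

Start with how a label is made. It equals Σcᵢwᵢ, where wᵢ is a species' recorded weight and cᵢ is its nitrogen fraction, or 1 for biomass. Overstating one weight by Δ raises the label by E = cᵢΔ. The photograph is unchanged, and so is the prediction.

Let d be prediction minus label, with standard deviation s when labels are right. If k of n labels carry a large excess E, unrelated to the model's own errors, a fraction p = k/n of residuals shifts by −E. Mean d falls by pE, mean absolute error (MAE) rises by roughly pE, and the variance becomes s² + p(1 − p)E², or about s² + pE².

The square is what matters. Suppose s = 10 g and one label in 400 is 2,000 g too high. MAE gains about 5 g, but the standard deviation reaches about 100 g. Scoring the collection as published would then mainly measure one recording slip. The procedure follows from this.

1. Because the damaging errors are large, they can be sought without seeing predictions. Tabulate quartiles, standard deviations and extremes for each target and split, looking for impossible harvests. Skew alone is expected.
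2. Because errors enter through components, compare each species' weight with its usual range and verify the sums. A believable biomass can accompany a corrupt nitrogen label.
3. Because lush plots exist, inspect flagged photographs and amend weights only with independent evidence. Recompute both targets, exclude irreparable records from the corrected set, and log each decision.
4. Score identical predictions against both label sets. Calculate MAE = mean(|d|), percentage error = 100 × MAE / mean(label) using each set's own mean, and Bland–Altman limits = mean(d) ± 1.96 × SD(d).
5. Report both, with counts changed and excluded. The original preserves comparability, while the corrected better estimates accuracy. A clean audit needs just one evaluation.

Finally, plot d against the average of prediction and label. Investigate isolated points, but never delete one merely for being badly predicted.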